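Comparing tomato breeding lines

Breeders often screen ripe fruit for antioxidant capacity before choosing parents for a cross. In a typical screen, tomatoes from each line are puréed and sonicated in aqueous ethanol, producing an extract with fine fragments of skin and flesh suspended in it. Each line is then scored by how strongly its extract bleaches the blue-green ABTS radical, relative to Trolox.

Most analysts would first spin or filter the extract clear. Either can discard antioxidants still attached to the fragments, perhaps a fifth of the response, and unequally between lines. Instead, incubate the well-mixed suspension with ABTS for the full, fixed time, pass it through 0.22 μm nylon, and read at once. Process standards and blanks likewise.

Support for this comes from limited work on juice, so test both sequences on several lines. Also compare reacted standards with and without filtration, because dye caught on the membrane looks like antioxidant activity.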